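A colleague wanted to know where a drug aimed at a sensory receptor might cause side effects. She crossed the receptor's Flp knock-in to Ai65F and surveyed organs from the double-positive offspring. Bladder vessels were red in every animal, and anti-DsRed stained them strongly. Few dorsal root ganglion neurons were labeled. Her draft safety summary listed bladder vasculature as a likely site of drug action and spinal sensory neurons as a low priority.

Neither conclusion is ready for a safety summary. Ai65F can produce tdTomato in bladder, tracheal and gut vessels with no Flp present, so her vascular signal is probably background. The antibody confirms the protein without revealing why it was made.

She should section the same organs from reporter-only mice, matching copy number, staining and exposure, and compare each cell type. Anything labeled in both genotypes cannot count as a drug target without independent evidence, such as in situ hybridization. Nor does it indicate embryonic expression. Evidence for this background is limited, and clean matched controls would justify pursuing her signal as Flp-dependent.

Dismissing the neurons is also unsafe, because a cross that works well elsewhere can miss most expressing cells in a particular ganglion. She should measure agonist responses in red and unlabeled neurons, then divide red responders by all responders. If that fraction is low, the drug could act on many neurons that her survey never showed.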